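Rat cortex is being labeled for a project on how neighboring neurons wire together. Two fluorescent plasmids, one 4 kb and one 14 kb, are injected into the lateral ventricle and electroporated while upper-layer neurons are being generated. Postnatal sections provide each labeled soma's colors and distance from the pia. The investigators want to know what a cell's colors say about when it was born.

Begin with delivery. DNA travels roughly x = μEt, where μ is mobility, E is field strength, and t is total pulse time. Both plasmids share E and t. If tissue sieves like a gel, the smaller has greater μ and goes farther.

Cells at the ventricular surface therefore receive both plasmids, while older cells already moving away tend to receive only the smaller. Surface cells produce later-born neurons, which overtake earlier ones. Double-labeled neurons should thus be younger and more superficial. Dilution predicts the reverse because it assumes both plasmids start in the same cells.

It follows that mismatched lengths stagger cohorts, whereas matching length and supercoiling favors co-expression. Equalizing molarity leaves μ unchanged.

For each animal, calculate D = mean depth of small-only cells − mean depth of double-labeled cells. Expect positive D with broad overlap. A size-matched pair should abolish the offset, and swapping fluorophores should preserve it.

This argument gives only a direction. It rests on limited mouse expression data, so establish D in a rat pilot.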